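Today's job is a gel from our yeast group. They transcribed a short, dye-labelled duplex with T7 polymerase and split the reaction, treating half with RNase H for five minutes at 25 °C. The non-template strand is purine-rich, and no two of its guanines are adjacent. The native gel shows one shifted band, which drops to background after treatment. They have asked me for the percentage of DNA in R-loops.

Can I simply count what the enzyme removed? That can go wrong when the displaced strand folds into a stable G-quadruplex, particularly one with short loops, because some of those R-loops outlast a mild digest. Evidence for that protection is mixed between labs, and on such a template I would check it with a digestion time course.

A stable quadruplex normally needs runs of guanines, though, and this strand never has even two together. The transcript matches that strand, so it has no runs to contribute either. The band's complete disappearance also leaves no survivors for me to miss. RNase H sensitivity is a reasonable criterion here.

I will use the scan made by exciting the dye directly, subtract background, and divide the shifted signal by total DNA signal within each lane to allow for loading differences. Then R-loop % = 100 × (untreated shifted fraction − treated shifted fraction).

That is the number I will send back, together with the transcription time and digestion conditions.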